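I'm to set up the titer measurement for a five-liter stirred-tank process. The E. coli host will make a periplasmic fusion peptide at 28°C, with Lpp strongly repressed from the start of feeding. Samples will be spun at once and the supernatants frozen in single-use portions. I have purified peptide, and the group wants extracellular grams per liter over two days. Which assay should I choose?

Degradation while samples wait would be the usual concern, but immediate freezing should take care of that.

More awkward is that being outside the cell needn't mean being free in solution. A reagent reports only what it can get at, so well-sealed material looks empty. I remember that gently isolated leaf hairs barely take up a short pectin stain while roughly handled ones colour fast, probably because injury admits the dye.

My sealed objects would be the outer membrane vesicles that these cultures shed. They probably hold the peptide and withstand acid. If I chose the convenient route of acidifying, clarifying and running reversed-phase HPLC, I could miss nearly all of it and condemn a good process. Neither clear peaks from spiked standard nor success with microtiter cultures would warn me.

So Tricine SDS-PAGE will be my primary assay. I'll leave the supernatant unfiltered, heat it in SDS sample buffer, and load several dilutions on a 10–20% gel with a peptide series and a pre-induction sample. Micrograms in the intact Coomassie band, within the linear range, divided by microliters of original supernatant gives g/L. HPLC is more precise, but I'll switch only after it agrees with the gel on early, middle and late samples from this tank.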